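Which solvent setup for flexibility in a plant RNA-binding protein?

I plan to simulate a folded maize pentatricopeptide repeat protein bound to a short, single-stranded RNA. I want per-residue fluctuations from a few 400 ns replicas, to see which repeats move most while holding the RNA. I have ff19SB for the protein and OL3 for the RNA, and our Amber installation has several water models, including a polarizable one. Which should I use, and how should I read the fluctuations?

Best answer: Use fixed-charge water with its matching ion parameters. OPC is workable for an RNA this simple, at constant pressure and 310 K, with 4 fs steps and hydrogen mass repartitioning.

Polarizable O3P (OPC3-pol) sounds more realistic, but with ff19SB/OL3 it disorganizes the protein in some folded RNA-protein complexes within hundreds of nanoseconds. Long loops and termini go first, so a fluctuation plot can present unraveling as interesting flexibility. Your repeat protein may or may not be susceptible, and that plot alone would not tell you.

Also run matched ff14SB/OL3 replicas in SPC/E. OPC needs this comparison because, in microsecond runs, it disrupts some intricate RNA folds and the protein-RNA interface of the ribosomal L1 stalk. List the native contacts within the protein, across the interface and in any RNA tertiary structure, then follow them through every run. If contacts repeatedly break and stay broken in OPC while surviving in SPC/E, treat that as probable damage and look at the region. Rank your repeats once you have made that check.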